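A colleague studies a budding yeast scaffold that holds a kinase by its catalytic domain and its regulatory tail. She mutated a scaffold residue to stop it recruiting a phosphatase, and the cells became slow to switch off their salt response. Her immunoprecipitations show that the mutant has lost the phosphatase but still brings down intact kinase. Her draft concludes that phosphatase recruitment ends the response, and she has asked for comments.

Showing that the intact partner still comes down is the customary control, but it can pass even when one of two contacts is gone. The tail alone might keep this kinase on the beads after the scaffold has let go of the catalytic domain, and letting go might itself prolong signaling.

The draft needs one more blot. Use the same wild-type and mutant scaffold constructs as in the salt experiment, since a mutation can behave differently in a shorter fragment. Test each against intact kinase, kinase without the tail, and kinase without the catalytic domain. Check the inputs for similar expression, and confirm that wild-type scaffold recovers each shortened kinase, or an empty mutant lane will mean nothing.

If the mutant retains both contacts, the phosphatase interpretation is supported. If it misses either, the conclusion should read: "The mutation delayed shutoff and disrupted both phosphatase binding and one kinase contact, so either or both may be needed." For now, she can say only that timely shutoff depends on this residue.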